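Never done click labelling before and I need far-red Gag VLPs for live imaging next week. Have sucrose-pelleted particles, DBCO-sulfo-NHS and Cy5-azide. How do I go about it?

You'll attach DBCO to surface amines, remove the excess, then click on the Cy5-azide and clean up again. It needs no copper and takes about a day and a half. The catch is that sucrose pellets also contain extracellular vesicles, which, at least in HEK293 preps, can take nearly all the dye and leave most VLPs dark. Start a backup now with Gag fused to a far-red protein or HaloTag (for JF646), co-expressed with untagged Gag.

Resuspend the particles in PBS or HEPES saline at pH 7.5 to 8. Avoid Tris and glycine, which consume NHS ester, and sodium azide, which consumes DBCO. Pellets often carry serum protein, so run size exclusion first if you can, though vesicles will remain. Aim for about 100 µl at 0.5 to 1 mg/ml total protein.

Let the DBCO-sulfo-NHS warm before opening and dissolve it to 10 mM in dry DMSO just before use. Add it to 100 to 200 µM and leave for an hour at room temperature. Quench with 20 mM Tris for ten minutes, then pass through a 40 kDa desalting spin column in PBS. Add Cy5-azide to 20 to 50 µM and incubate in the dark for two hours at room temperature or overnight at 4 °C, keeping DMSO below about 2%. Check whether your dye is sulfonated, because plain Cy5 lodges in membranes and sulfo-Cy5-azide is worth ordering if it isn't.

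Remove free dye on a qEV or Sepharose CL-4B column, collecting the early fluorescent peak. Take an aliquot without DBCO through the same steps. Its particle fractions should be nearly dark, and if they aren't, use less dye and repeat the cleanup.

Do a pilot this week and image it on a polylysine-coated coverslip, identifying VLPs by Gag-GFP or by anti-Gag staining after fixing and permeabilising. You want most Gag spots to have Cy5 within about 200 nm, and few Cy5-only spots, which are probably vesicles. If those dominate, use the backup, since more reagent may just brighten the vesicles. Otherwise, raise the DBCO threefold if the VLPs are dim, or lower it if they clump or lose cell binding. Store them dark at 4 °C in low-binding tubes and use within a few days, imaging with low 640 nm laser power.

If the click gives trouble, sulfo-Cy5-NHS labels the same amines in one step. DiD is useful when surface proteins must stay unmodified, although it can transfer to cell membranes. Both also label vesicles and need the same Gag check.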